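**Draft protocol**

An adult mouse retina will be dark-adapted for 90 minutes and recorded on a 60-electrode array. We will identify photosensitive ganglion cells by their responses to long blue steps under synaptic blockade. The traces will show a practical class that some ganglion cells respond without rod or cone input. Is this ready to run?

**Comments**

Detection here has an added condition, spiking unaided, and true positives that fail such conditions disappear. Similarly, an enzyme used to recognise unsulfated ends of heparin fragments leaves some uncut, probably because neighbouring sugars matter too.

Blockade can miss about two-thirds of putative melanopsin cells, probably the weaker types. Reports vary, so a census should check by also admitting cells through a drug-free, cone-matched comparison. But omissions matter only when a conclusion rests on totals or negatives. Yours is that some cells respond, which missed cells cannot overturn. Go ahead.

1. Apply 80 µM DNQX and 130 µM DL-AP4.
2. Confirm that responses to 500 ms flashes vanish.
3. Give ten bright 10 s steps at 460 nm, 90 s apart.
4. Show units whose firing exceeds baseline (p < 0.0025).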